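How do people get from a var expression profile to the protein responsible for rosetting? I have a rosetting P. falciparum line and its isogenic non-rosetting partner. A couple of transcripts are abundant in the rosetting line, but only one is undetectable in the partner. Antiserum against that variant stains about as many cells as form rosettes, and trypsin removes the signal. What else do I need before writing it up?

You need functional evidence for every abundant, enriched variant, including any that the partner transcribes weakly. Your checks assume one PfEMP1 per cell. If cells carry two, selection enriches both, and a passenger can be exclusive, trypsin-sensitive and present on every rosetting cell.

Make each candidate's NTS-DBLα and adjacent CIDR separately, all in one round. Test binding to uninfected erythrocytes by flow cytometry after an hour on ice at 100 µg/ml, with known binding and non-binding controls. Raise IgG against each NTS-DBLα and test rosette disruption at 0.1–100 µg/ml for an hour at 37°C, beside irrelevant-variant IgG. Stain both lines with every antibody.

The adhesin is the variant for which staining, binding and disruption agree. One that stains but fails both functional tests is probably a passenger, although failed disruption alone is inconclusive.

Co-display is poorly documented and appears unusual, so check any overlap by cross-adsorption and two-color staining. Testing the rivals now is still cheaper than immunizing twice.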